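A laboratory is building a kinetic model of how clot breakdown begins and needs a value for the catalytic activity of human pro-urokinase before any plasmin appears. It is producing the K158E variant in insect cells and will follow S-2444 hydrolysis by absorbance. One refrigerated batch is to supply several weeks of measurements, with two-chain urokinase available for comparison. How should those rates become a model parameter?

Most people would average the rates and divide by protein concentration, assuming that a plasmin-resistant mutant stays single-chain. Consider, however, what produces the color.

Fully active enzyme at concentration E, with substrate at concentration S, gives the rate kcat × E × S / (KM + S). Dividing the blank-corrected rate v by this gives:

f = v / [kcat × E × S / (KM + S)].

If a fraction a is activated and intact molecules have relative activity z, then f = a + (1 − a)z. The model needs z, which is probably a few tenths of a percent or less. But urokinase apparently cleaves after residue 158 even when it is glutamate, so a can reach a percent or two over weeks at 4 °C. Averaging cannot remove that bias. The procedure must keep a small.

1. To suppress cleavage, store the protein directly after purification and dialysis in phosphate-buffered saline, pH 7.4, containing 10 mM benzamidine.
2. Because benzamidine also lowers v, remove it from one aliquot by size exclusion just before each session. Do any concentrating beforehand.
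3. Because cleavage can now resume, assay at once and discard the excess. Use 100 nM protein and 50 µM substrate at 37 °C, with a blank and a two-chain standard.
4. Because the column cannot separate activated enzyme from precursor, run reducing and nonreducing gels. Reduced bands near 36 and 24 kDa signal activation. Nonreduced bands near 38 and 20 kDa reflect nonactivating cleavage at Lys135/Lys136.
5. Compute f with the standard's constants, expecting roughly 8.5 per second and 44 µM.
6. Plot f from day zero, since evidence for mutant activation is thin and extended protection is untested. An increase beyond replicate error means starting a new batch.
7. To check for foreign proteases, store an identically purified catalytic serine-to-alanine mutant beside some K158E, both uninhibited. The inactive control should stay intact.

If fresh protein matches the blank, give the model an upper limit for z.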